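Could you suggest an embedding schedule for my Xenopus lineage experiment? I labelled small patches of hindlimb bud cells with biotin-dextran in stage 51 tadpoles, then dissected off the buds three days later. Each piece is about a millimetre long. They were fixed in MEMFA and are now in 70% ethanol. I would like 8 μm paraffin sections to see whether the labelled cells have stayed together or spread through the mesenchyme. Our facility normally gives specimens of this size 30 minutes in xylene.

Your facility's schedule is a suitable starting point. The Xenopus specimens that call for a different one are whole blastulae and gastrulae. Those are reported to section better after 12–16 hours in xylene, possibly because their densely packed yolk holds on to alcohol and so excludes wax.

Your buds come from stage 51 tadpoles, which have been feeding for some time and have used up their yolk. There is no yolk mass to clear. Overnight xylene has no demonstrated benefit in such tissue, and the ordinary concern about brittleness applies.

1. Finish dehydrating through graded ethanol to absolute ethanol.
2. Clear for the usual 30 minutes or so, checking that the buds turn translucent.
3. Infiltrate on the facility's normal wax programme, and orient each bud along its long axis.
4. Cut serial 8 μm sections, dewax, rehydrate, and detect the tracer with streptavidin–alkaline phosphatase.

Run one spare bud ahead of the others, and include an unlabelled bud to show background staining. Then follow each patch through consecutive sections to judge its spread.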